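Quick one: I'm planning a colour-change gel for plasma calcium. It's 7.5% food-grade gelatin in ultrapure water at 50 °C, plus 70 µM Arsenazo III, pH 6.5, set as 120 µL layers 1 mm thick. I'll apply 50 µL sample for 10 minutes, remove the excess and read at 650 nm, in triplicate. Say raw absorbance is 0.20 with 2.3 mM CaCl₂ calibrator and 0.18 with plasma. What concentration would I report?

The tempting calculation is 0.18/0.20 × 2.3, or about 2.1 mM. That assumes absorbance starts at zero and rises in proportion to the calcium you add, so it matters what the gel reads before any sample touches it.

Food-grade gelatin comes from hide or bone, often processed with lime, and can carry very roughly a hundred to a few thousand micrograms of calcium per gram. At 75 g/L, even 100 µg/g gives about 0.19 mM calcium in the gel, and 500 µg/g gives nearly 1 mM. You have only 0.07 mM dye, and Arsenazo III binds calcium tightly enough that much or most of it is likely to be complexed as the gel sets. Ultrapure water won't prevent that.

Your readings fit this picture. Taking a rough absorption coefficient of 30,000 per molar per centimetre, 70 µM fully complexed dye over 1 mm gives about 0.2. Both values are near that ceiling, and a 10% difference in thickness could explain the gap between them. The shared background doesn't cancel in a ratio, and subtracting a blank won't restore a response if the dye is already occupied.

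Read a gel treated with water alone, alongside one containing EDTA at the same pH. A high blank that falls with EDTA would confirm metal already bound to the dye. Then switch to low-calcium or deionised gelatin and run a full standard series. Your 50 µL of calibrator itself supplies 115 nmol of calcium to about 8 nmol of dye, so adjust the dye level or sample dilution until the curve has a useful slope.

I wouldn't report any concentration from these readings, because they are probably dominated by the gelatin's own calcium.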